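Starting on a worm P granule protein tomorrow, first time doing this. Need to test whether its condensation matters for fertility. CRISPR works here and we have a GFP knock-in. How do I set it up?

I'd edit a condensation-disrupting mutation into your GFP knock-in and compare its fertility with the unedited knock-in and a null. Tomorrow, start by checking that the tagged strain is as fertile as N2, and look up or order the null. If losing the protein has no phenotype, you'll need a sensitised background, such as a paralogue mutant.

Map disordered regions, oligomerisation domains and RNA-binding motifs before choosing edits. Don't assume disorder drives assembly, since PGL proteins use folded dimerisation domains. Design two or three independent alleles, such as a small deletion and interface or aromatic substitutions, sparing RNA-binding and catalytic residues. For aromatics, change only the most abundant type in the disordered region to serine, and widen that only if it still condenses. Even outside known motifs they can have other jobs, so removing them all could cause sterility unrelated to condensation.

Inject Cas9 ribonucleoprotein into 20 to 30 young adults with a dpy-10 co-CRISPR marker. Use oligo donors with roughly 35-base homology arms for small edits. Keep two sequenced lines per allele, outcross twice, and freeze them early. Balance anything that might be sterile.

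Image live adult germlines and early embryos at identical settings, with a second granule marker such as tagged PGL-1 or GLH-1 to show whether the granules themselves survive. You want diffuse protein at normal abundance, so confirm levels by western blot.

For fertility, single 15 to 20 L4s per genotype at both 20 and 25 or 26 °C, transfer daily until laying stops, and count progeny and unhatched eggs blind. Score percentage sterility in about 100 more. Crucially, include homozygotes from homozygous mothers, because maternal protein can mask the defect, and raise them at the test temperature from the previous generation. If they look normal, passage them warm for ten or more generations. If broods fall, mate with wild-type males to test for a sperm defect.

The strongest evidence for a requirement is several alleles losing both condensation and fertility, with both restored by an unrelated self-associating domain. One diffuse allele that stays fertile argues against it, even if broader mutants are sterile. If every edit destabilises the protein, try removing its granule recruitment partner instead, though that is less specific.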